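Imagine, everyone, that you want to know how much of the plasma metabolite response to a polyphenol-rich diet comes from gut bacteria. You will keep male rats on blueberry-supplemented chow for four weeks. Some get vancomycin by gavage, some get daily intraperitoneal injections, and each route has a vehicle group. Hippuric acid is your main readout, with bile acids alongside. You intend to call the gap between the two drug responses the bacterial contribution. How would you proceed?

Start with the cage droppings. Your calculation assumes that injected vancomycin leaves the bacteria alone, and its poor oral absorption doesn't promise you that. Give it intraperitoneally to male rats for weeks, and hippuric acid and secondary bile acids fall, the same direction they go with gavage. We don't yet know whether to blame the microbes or the animal's own handling of these compounds. But if it's the microbes, your gap is too small, and you underrate them.

So take feces from the injected animals and their vehicle controls before you start, and again about seven days in. Measure the antibiotic itself. If you can, add 16S sequencing or fecal bile acids.

Do you find drug, or a bacterial change? Then try a different route, and test that one too. Do you find neither? Then use the arm as a working baseline, repeat the test at the finish, and look for host explanations, including kidney injury.

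And if your lab can't analyze feces, show gavage against its vehicle and injection against its vehicle, and leave them unsubtracted.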